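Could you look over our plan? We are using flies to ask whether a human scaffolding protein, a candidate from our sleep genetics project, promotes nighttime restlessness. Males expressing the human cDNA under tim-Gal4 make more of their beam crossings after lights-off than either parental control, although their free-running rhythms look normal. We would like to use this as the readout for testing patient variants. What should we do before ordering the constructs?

First find out whether the readout has anything to do with your protein. Even unrelated proteins driven by tim-Gal4 can shift day/night activity while sparing period and rhythm strength. Neither parental control makes a Gal4-driven protein, so neither can reveal this.

Cross tim-Gal4 to your line, UAS-lacZ and UAS-luciferase, matching background, copy number and ideally vector and landing site. Add the outcrossed driver and all three outcrossed UAS lines. Monitor about 32 males of each genotype together for five light-dark days and at least four in darkness.

For each fly and lighting condition, calculate (D − N)/(D + N) from mean day and night activity, and examine D and N themselves. Compare each reporter with its parental controls to measure the nonspecific shift, since its size cannot be assumed. Then compare genotypes by ANOVA with Tukey's test.

Order the variants if your protein differs consistently from both reporters and its parental controls, and the UAS-only lines do not explain the difference. If the reporters reproduce the restlessness, you have no evidence of a specific effect.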